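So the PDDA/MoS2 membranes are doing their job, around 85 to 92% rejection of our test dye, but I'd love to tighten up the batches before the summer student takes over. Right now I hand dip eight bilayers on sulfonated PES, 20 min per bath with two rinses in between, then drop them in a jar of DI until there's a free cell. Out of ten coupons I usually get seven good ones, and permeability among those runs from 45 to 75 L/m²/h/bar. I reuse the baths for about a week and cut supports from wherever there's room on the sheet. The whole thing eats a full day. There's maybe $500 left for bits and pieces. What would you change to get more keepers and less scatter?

I'd start with fresh baths for every batch, since PDDA carryover gradually clumps and depletes the MoS2. Then, in order:

- Cut supports from one region, avoiding edges, and keep those within 15% of the median water permeability.
- Check the jar for brown film, as never-dried coatings can peel in water. Drying at 60 °C for 10 minutes before storage may help on your support, so compare a few coupons. It costs some flux, and drying fully collapses the pores.
- Add a third rinse, changing the water every cycle.
- Spend the money on a rack to dip all ten together, labelled jars and spare O-rings.
- Store coupons separately in cold, dark DI and test at a fixed age after identical compaction, because MoS2 oxidises in water.

Try 10 minute dips on half a batch, which would save over two and a half hours if rejection holds. Have the student log bare and coated permeability for each coupon. If the two track together, the remaining scatter is mostly your support.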